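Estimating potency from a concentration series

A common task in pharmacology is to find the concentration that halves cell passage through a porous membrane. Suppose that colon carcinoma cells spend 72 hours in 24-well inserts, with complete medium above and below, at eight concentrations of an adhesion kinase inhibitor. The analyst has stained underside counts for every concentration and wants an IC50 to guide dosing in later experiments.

Such counts arise from two events: a cell crosses the membrane, and it stays attached until fixation. During long incubations in serum, some cells cross and then fall into the well. If the inhibitor weakens attachment, the underside curve can decline even when crossing is constant, giving a misleading IC50.

Before fitting, account for the lower well at every concentration. Pellet its medium and count viable cells. Fix its floor with 70% ethanol, rinse gently twice with PBS, and count about eight random fields at 100×. Scale each surface separately:

Total cells = mean cells per field × surface area / field area.

The floor covers about 1.9 cm², against 0.33 cm² for a 6.5 mm membrane. Report the underside total, U, and the floor plus floating total, D, then fit the curve to U + D. Check viability and repeat with a nonlethal, division-blocking dose of mitomycin C, since death and growth also shape the curve. Where the wells have been discarded, the fitted value describes underside retention only.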